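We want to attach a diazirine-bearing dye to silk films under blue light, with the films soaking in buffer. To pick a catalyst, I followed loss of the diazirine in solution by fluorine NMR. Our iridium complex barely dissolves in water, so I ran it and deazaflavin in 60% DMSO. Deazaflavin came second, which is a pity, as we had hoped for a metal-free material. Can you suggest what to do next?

Retest deazaflavin in buffer before dropping it. In light it oxidises DMSO to dimethyl sulfone and is destroyed faster, so your screen probably undersold it.

Prepare 100 µM diazirine and 10 µM deazaflavin in PBS, allowing only the 2% DMSO that comes from the stocks. No safe upper limit is established. After 10 minutes of argon sparging, measure conversion against a dark sample at 1, 2, 5 and 15 minutes of 450 nm light. Run a water-soluble iridium analogue alongside, then confirm your choice on silk in aerated buffer.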